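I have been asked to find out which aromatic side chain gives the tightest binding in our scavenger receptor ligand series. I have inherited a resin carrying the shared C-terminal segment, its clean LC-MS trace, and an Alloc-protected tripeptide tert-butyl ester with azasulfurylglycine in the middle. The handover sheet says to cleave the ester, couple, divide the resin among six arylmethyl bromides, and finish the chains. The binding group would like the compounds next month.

All six compounds depend on one coupling, so I should think about that first. My fragment still has hydrogen on its sulfonyl-bound hydrazide nitrogen. If I activate it like that, most chains could receive just the N-terminal residue, and the site I mean to alkylate would be missing. Deprotonation is only the suspected cause, but leaving out base won't save me, since DIC alone can cyclize such an acid to a sulfahydantoin.

I must therefore block that nitrogen before touching the ester. Fmoc suits the job, and the Alloc will survive both its removal and the alkylation.

1. I'll use Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4 equivalents) in aqueous dioxane, for 1 hour at 0 °C and 18 hours at room temperature. I should budget for losing about a third by the end of chromatography.
2. I'll free the acid with 1:1 TFA/dichloromethane over 1.5 hours.
3. I'll couple for 18 hours in DMF with 1.25 equivalents each of acid, DIC and HOBt, then cap with acetic anhydride while Fmoc is still on.
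4. Two 30-minute treatments with 20% piperidine/DMF will uncover the nitrogen.
5. I'll split the resin and give each portion its bromide and 40% aqueous tetraethylammonium hydroxide, 3 equivalents each, in DMF for 18 hours.
6. I'll take off Alloc with Pd(PPh3)4 (0.2 equivalents) and dimethylbarbituric acid (7 equivalents) in 3:2 dichloromethane/DMF, twice for 2 hours, and wash with 0.5% sodium diethyldithiocarbamate before elongating.

The precedent covers only one peptide family, so I want LC-MS on a cleaved sample before splitting. A Kaiser test would pass the shortened chain too. I'll check again after alkylation, weighing unreacted against dialkylated material before any repeat. Only purified compounds of the right mass will go for binding measurements.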